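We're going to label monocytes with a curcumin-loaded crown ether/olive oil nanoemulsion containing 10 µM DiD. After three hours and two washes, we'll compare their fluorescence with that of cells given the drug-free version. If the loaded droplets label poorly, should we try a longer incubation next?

Notice that your drug travels with your label. When a treatment changes a fluorophore's surroundings, the light can change while the quantity of interest stays put. Some glucose-starved yeast, for instance, lose green reporter fluorescence without any difference in promoter activity, probably through acid quenching. In your case, fainter droplets would be mistaken for fewer droplets, and a longer incubation would chase a nonexistent uptake defect.

Curcumin does reduce DiD fluorescence in this carrier, for unknown reasons and despite their spectral separation. The little evidence available says that the near-identical DiR escapes. So first make matched loaded and drug-free emulsions with each dye. Read them without cells at fixed gain, from neat to 1:16, and subtract blanks. Switch to DiR if its pair agrees within batch-to-batch scatter. If neither pair agrees, calibrate each formulation separately.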